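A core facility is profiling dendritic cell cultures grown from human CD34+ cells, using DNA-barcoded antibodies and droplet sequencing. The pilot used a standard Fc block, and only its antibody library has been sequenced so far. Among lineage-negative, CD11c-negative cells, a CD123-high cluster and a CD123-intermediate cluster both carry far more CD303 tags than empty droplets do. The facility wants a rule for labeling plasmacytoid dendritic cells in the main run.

A barcode reports an antibody's presence, regardless of how it arrived. Thus, CD303 counts = free antibody + antigen-bound antibody + nonspecifically captured antibody.

Empty droplets estimate the first term. Omitting the antibody, as in a fluorescence-minus-one control, removes all three. Neither isolates capture, which can dominate on CD123-intermediate cells, probably through CD64, even after standard blocking. Capture must therefore be suppressed before staining, and adding human IgG alongside a commercial Fc blocker is the strongest candidate.

Prepare separately indexed aliquots with no blocker, the standard blocker, IgG, TruStain FcX, and IgG with FcX. Try 2.5 µL of each in 50 µL overall, titrating IgG, for 15 minutes at room temperature. Add antibodies without washing first.

Because blocking should spare antigen binding, choose the condition that minimizes intermediate-cluster CD303 counts while maintaining high-cluster counts. Label live CD123-high cells retaining CD303 as plasmacytoid dendritic cells, and intermediate cells that lose it as CD303-negative.

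This extends limited fluorescence evidence to barcodes, so sequence the RNA library too, and compare cluster-level CLEC4C expression before accepting any residual intermediate signal.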